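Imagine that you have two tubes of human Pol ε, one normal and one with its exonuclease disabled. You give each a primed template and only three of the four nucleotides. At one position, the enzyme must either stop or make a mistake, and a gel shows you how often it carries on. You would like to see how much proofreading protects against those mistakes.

Which base would you put at that position? You might think any would do. But choose C, leave out dGTP and supply the others at 200 µM, and you should expect clear, similar full-length bands from both tubes. The normal enzyme mostly puts in A and continues. Perhaps that mispair escapes editing, but the mechanism is unproven.

So choose a single A, G or T, and withhold its partner. That is your biggest decision. Next, stay at 200 µM, because at cellular nucleotide levels the gap between the enzymes can vanish. Match their activities with all four nucleotides, and add several hundred DNA molecules per enzyme, so a polymerase that falls off usually finds a fresh primer.

Take a sample each minute for four minutes at 37 °C. Divide full-length signal by full-length plus stalled signal, and multiply by a hundred. Unused primer does not count, though plenty should remain. If products grow while the percentage holds, average it. If the percentage rises, reduce enzyme or time.

You now have a relative ranking under forced conditions. The evidence is narrow and other groups' results are mixed, so try all four bases yourselves before trusting the pattern.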